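At 25°C, a nematode's bacterial diet mainly affects its risk of dying in the first ten days of adulthood. Survival curves later converge or cross, so a test that accumulates deaths across the whole lifespan can miss a real benefit.

People timing a keypress against a clock occasionally report the ensuing tone instead. Averaged with ordinary trials, these large errors resemble a slight, general shift in perception. In both cases, pooling disguises a strong effect in one part.

**Study question**

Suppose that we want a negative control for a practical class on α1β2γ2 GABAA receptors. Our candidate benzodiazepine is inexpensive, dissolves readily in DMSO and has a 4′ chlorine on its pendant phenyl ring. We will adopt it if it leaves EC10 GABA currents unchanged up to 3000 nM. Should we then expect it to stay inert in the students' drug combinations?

One current pools every action of a compound, so a small total need not mean small parts.

| Total | Strong part | What obscures it |
|---|---|---|
| Survival statistic | Early benefit | Late deaths |
| Mean report | Wrong-event trials | Ordinary trials |
| Current | Classical-site potentiation | Possible inhibition elsewhere |

Ordinary trials merely dilute, whereas inhibition subtracts. Our "inert" control could thus reduce currents once another drug occupies the classical benzodiazepine site.

Some 4′-halogenated compounds probably owe their flat curves to this balance, though the evidence is thin. Deaths and trials can be sorted afterwards, but here you need new recordings. Run 1–3000 nM with and without 3 µM flumazenil, in at least four independent experiments with time-matched controls. Reject the candidate if currents fall progressively below the GABA-plus-flumazenil baseline, with a plateau whose confidence interval excludes that baseline.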